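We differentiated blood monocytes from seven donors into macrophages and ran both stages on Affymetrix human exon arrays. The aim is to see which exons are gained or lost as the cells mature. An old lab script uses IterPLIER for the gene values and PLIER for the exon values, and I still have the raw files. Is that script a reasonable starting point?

Exon and gene signals both carry the expression change, and subtraction removes it only when they register it equally. Your script breaks that condition, since IterPLIER typically reports bigger shifts than PLIER. Genes turned up in macrophages will appear to lose exons, while genes turned down will appear to gain them.

Replace both summaries with `apt-probeset-summarize -a rma`, using `-s` for core probesets and `-m` for core meta-probesets. Compare the log2 exon-minus-gene values between stages, then verify that this difference is essentially uncorrelated with gene log fold change. Validate your favorites by RT-PCR.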